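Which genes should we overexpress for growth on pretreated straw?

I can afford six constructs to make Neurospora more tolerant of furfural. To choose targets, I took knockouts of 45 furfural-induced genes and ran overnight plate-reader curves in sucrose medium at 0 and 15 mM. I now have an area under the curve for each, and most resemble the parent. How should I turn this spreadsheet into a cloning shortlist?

Put all 45 knockouts on agar before ordering anything. A deletion can match its parent in a microplate yet spread poorly on furfural agar, so your spreadsheet could rank a useful target last. How often this happens is unknown, as few examples are documented.

1. Calibrate the parent in each format at 0, 15, 30 and 60 mM. Carry forward a moderate and a strong dose. Your 15 mM is mild and may hide differences.

2. Hold the carbon source constant. It affects tolerance, so plan to retest hits on your straw substrate.

3. Spot equal inocula on treated and untreated agar, with the parent alongside, in three independent replicates. Track radius over several days. At 60 mM even the parent may sit still for nearly two days. Note the delay and fit the slope afterward.

4. From those slopes, compute S = (knockout treated/untreated) / (parent treated/untreated). A value under one means sensitivity beyond simply growing badly.

5. Rerun the microplates at the chosen doses, reading every 15 minutes for about 20 hours. Subtract matched blanks and initial absorbance. Replace area under the curve, which mixes distinct effects, with two scores: treated minus untreated time to detectable growth, and 1 − treated/untreated final absorbance.

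6. Base cutoffs on the scatter among parent replicates. Shortlist anything reproducibly sensitive on any score, and eliminate a gene only when both formats show nothing.

7. Restore each shortlisted gene and check for rescue in the format where the defect appeared. Count germinated conidia at four and six hours to distinguish early effects.

Then spend your six constitutive constructs on confirmed genes whose effects hold on straw. Include those found only on agar, because expressing such a gene constitutively can improve tolerance even in liquid. That benefit is not guaranteed, so test each finished strain.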